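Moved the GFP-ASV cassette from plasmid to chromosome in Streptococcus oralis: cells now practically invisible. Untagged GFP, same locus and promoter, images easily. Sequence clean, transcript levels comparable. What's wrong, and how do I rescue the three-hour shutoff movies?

Most likely nothing is broken: you lost plasmid copy number, and ASV-driven degradation now holds GFP below detection.

I'd switch to your species' own ssrA tag ending in LDD. Though often considered stable, in S. pyogenes it keeps cells visible and roughly halves the signal in three hours. S. oralis may differ, so check brightness and measure half-life after blocking translation, alongside the untagged strain.

If still dim, boost translation with a stronger ribosome binding site and codon-optimised sfGFP, keeping the promoter so regulation is unchanged. Meanwhile, try 2×2 binning, longer exposures every 10 to 15 minutes and low-fluorescence defined medium. Make sure the cells get some oxygen and stay near pH 7.

For movies now, return to the plasmid, or use the untagged strain and infer shutoff from when total fluorescence per microcolony stops rising, allowing for maturation and bleaching.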